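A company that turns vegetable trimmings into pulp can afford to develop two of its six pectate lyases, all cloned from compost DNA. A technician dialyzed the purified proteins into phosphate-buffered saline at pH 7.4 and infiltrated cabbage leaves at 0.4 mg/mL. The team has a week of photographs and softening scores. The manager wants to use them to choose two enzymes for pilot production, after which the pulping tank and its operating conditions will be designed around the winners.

**1. Why might funding the two highest scorers be a mistake?**

The scores partly reflect tolerance of the saline. A strong enzyme with an acidic or alkaline optimum can look nearly inert at pH 7.4, and phosphate precipitates the calcium it needs. Since tank conditions are still open, the company could discard its best option.

**2. What should happen before the money is committed?**

Profile all six from pH 3.8 to 10 in overlapping buffers, following polygalacturonate cleavage at 235 nm with calcium present. Dialyze each into phosphate-free buffer at its optimum, spin, and confirm activity. Infiltrate at equal protein and calcium, beside each enzyme's final dialysate and an inactivated sample. Judge softening against those controls at five hours and daily for up to a week, then shortlist enzymes together with their pH.

**3. What remains uncertain?**

Direct evidence for the size of this effect is sparse, so the team should include a common buffer alongside the optimal ones. Once the tank's pH is fixed, they should also compare the finalists at that pH on actual trimmings.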